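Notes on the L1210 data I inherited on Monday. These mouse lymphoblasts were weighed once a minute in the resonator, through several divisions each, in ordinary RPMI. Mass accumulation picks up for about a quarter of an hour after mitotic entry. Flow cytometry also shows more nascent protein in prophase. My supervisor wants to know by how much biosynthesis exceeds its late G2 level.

The two assays look like mutual confirmation, but they could reflect separate events. That quarter of an hour is also when cells swell, possibly by taking up ions, which the resonator would weigh. Untreated traces cannot answer the question.

I'll book paired runs with vehicle and 10 µM EIPA, added two hours before mitosis and left in. Density measurements must show that swelling is blocked, and G2 growth must hold. If our entry marker relies on swelling, I need independent timing.

Per cell, I'll take the mass-normalised slope for mitotic minutes 0–15 over that for the final half hour of G2. The vehicle mean minus the EIPA mean estimates swelling's share.

Both conditions also get a ten-minute O-propargyl-puromycin pulse, with prophase normalised to G2. If the excess goes and translation stays, I'll report a swelling-associated gain and give translation separately. Losing both settles nothing. An excess that survives would favour biosynthesis.

The evidence behind this is thin, and even stocks of one line differ, so ours needs its own measurement.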